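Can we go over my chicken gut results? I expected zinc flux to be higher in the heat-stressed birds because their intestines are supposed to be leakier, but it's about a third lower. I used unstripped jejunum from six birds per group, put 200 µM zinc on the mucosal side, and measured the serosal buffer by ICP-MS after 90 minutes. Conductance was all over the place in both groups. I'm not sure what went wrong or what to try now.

Your result could be real, because zinc is a poor measure of leakiness. Its passage depends heavily on transporters and binding to mucus and metallothionein, so heat-damaged villi could transfer less even with leakier junctions. The scattered conductance means you can't yet say whether the barrier changed.

First, plot zinc flux against conductance for each piece. A clear rise suggests leak or damage contributes. Also check that serosal zinc is well above your blanks and that the difference holds with each bird as one replicate.

Then I'd change these, in order:

1. Use an inert marker. Try mucosal 4 kDa FITC-dextran at 1 to 2 mg/mL, sampling every 30 minutes for two hours.
2. Improve the preparation. Strip the muscle, which traps zinc and limits oxygenation, and promptly mount three pieces per bird from a fixed distance above Meckel's diverticulum. Equilibrate for 20 to 30 minutes, reject pieces with unstable conductance, and confirm viability with a final glucose or carbachol response.
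3. If zinc absorption itself matters, use phosphate-free HEPES buffer, since 200 µM can precipitate in Krebs. A zinc-67 or zinc-70 tracer will separate your dose from zinc released by the tissue, and digesting the tissue afterwards shows how much was retained.

If stripping tears the mucosa, stay unstripped and use a smaller marker such as mannitol. Fix a neighbouring piece for villus height either way.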